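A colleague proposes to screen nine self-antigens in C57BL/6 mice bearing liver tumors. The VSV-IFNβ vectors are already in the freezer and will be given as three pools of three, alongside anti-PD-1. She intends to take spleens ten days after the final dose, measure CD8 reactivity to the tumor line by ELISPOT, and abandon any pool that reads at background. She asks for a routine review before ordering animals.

An anti-tumor CD8 response can still be growing between days 10 and 30, when an antiviral response would be shrinking. At the one-third dose used in a pool, it can be at background on the first date and detectable on the second. This is known for one antigen, Lcn2, with her vector, strain and tumor type, so her plan could throw away good candidates. She should expect the same early negatives with anti-PD-1 present.

The plan needs these revisions, of which the first matters most.

1. Move the deciding harvest to about 30 days after the final dose, and assign mice to it beforehand. Begin treatment early enough for controls to reach that date. Record every death, since a sample of survivors can overstate the response.

2. Give every vector at 3 × 10^6 pfu so that candidates compete on equal terms.

3. Add an irrelevant-antigen vector group with the same total virus dose and anti-PD-1 treatment, plus a group on anti-PD-1 alone. Without them, she cannot credit tumor reactivity to the encoded antigens.

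4. Incubate purified CD8 cells with the liver tumor cells in a 48-hour IFNγ ELISPOT. Use unstimulated wells for background, and unrelated tumor cells and candidate peptides for specificity.

5. Report net spots per million as (stimulated spots − unstimulated spots) × 10^6 / CD8 cells plated. Retain candidates that exceed vector controls harvested on the same day.

6. Split each negative pool and test its members separately at 10^7 pfu, because a blank at reduced dose is insufficient grounds for rejection.

7. Assess tumor control in a separate experiment. An immunogenic antigen may add no survival benefit over anti-PD-1.

Day 30 need not be the peak, and she should not report it as such. The animal order should go ahead once it covers the later harvest and the full-dose retests.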